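A piece of milk protein secreted by yeast can run on a gel at twice the calculated mass of the whole molecule. Proteases have shortened it, but attached sugars slow it so much that the loss goes unseen. Migration depends on several properties at once, so position alone cannot establish identity.

**Exercise**

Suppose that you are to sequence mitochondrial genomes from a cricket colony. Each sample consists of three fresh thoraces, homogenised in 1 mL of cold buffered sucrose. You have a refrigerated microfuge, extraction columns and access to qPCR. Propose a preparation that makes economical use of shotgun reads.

**Solution**

A centrifuge, like a gel, groups particles by how fast they travel, and unlike particles can keep pace. Just as a fragment passes for whole protein, nuclear material may pass for mitochondria, making you overrate the pellet's purity.

Moth thorax gives grounds for concern. Plenty of its nuclear DNA stays suspended at 1,000 × g, possibly because nuclei are small or broken. A subsequent 6,000 × g pellet offers no mitochondrial enrichment. The useful material comes from the liquid above it.

Crickets may differ, so calibrate, using 10-minute spins at 4 °C. Remove debris at 1,000 × g, and spin portions of the supernatant at 2,000, 4,000, 6,000 or 8,000 × g. Transfer each supernatant and pellet it at 13,000 × g. Compare mitochondrial-to-nuclear gene ratios in both pellets with the homogenate by qPCR, and sequence the most enriched final pellet that supplies enough DNA.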